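It would be easy to decide, from randomly sampled moments, that recordings of the brain's grid cells lack the doughnut-shaped pattern seen in simple simulations. Select the busiest moments instead and the recordings win, probably because their peaks are dependable while the simulated peaks are noise.

I also read that the photocatalyst deazaflavin looks sluggish in the solvent mixture used for its iridium rivals, because it attacks that solvent and degrades. In buffer it works quickly. Each time, a supposedly neutral choice takes sides.

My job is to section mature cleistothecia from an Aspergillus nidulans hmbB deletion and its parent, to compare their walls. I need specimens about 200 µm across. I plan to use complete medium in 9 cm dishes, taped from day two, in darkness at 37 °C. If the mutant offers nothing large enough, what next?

I would have tried two genotypes at just one setting, which may lie far from the mutant's best. Plate closure is my sampling rule or solvent. I could end up describing stunted walls as all that this strain can make, reassured by a parent that fruits either way.

My reading suggests switching to the opposite setting, but ordinary unsealed plates also give this mutant tiny, nearly empty bodies. Its oxygen optimum seems to lie in between. I'll therefore grow both strains on 40–45 mL of agar, never sealed, and take the few full-sized specimens from the colony margin, noting how rare they are. Filling takes four to six weeks while the spores progressively die, so I'll fix material at four.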